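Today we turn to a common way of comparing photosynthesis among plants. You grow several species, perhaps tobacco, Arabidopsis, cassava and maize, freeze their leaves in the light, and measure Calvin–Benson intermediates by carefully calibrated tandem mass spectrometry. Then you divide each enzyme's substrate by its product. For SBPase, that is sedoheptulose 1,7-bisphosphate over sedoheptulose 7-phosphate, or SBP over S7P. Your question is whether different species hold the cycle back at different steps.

A specialist would stop at two names on that list, cassava and maize. In these plants, much of what we measure as SBP fails to pick up newly fixed carbon. Take the total at face value and you may overstate the ratio about twofold in cassava and severalfold in maize. Tobacco and Arabidopsis have not shown this behaviour, so you could easily mistake it for a species difference in regulation.

Why doesn't calibration save you? The extra signal may be real SBP kept apart from the cycle, or another molecule that elutes and fragments identically. A standard, even a heavy one, cannot expose either.

So you ask the leaf which molecules it is using. Give every genotype humidified air with ¹³CO₂ at ambient concentration, at its growth light and temperature. Freeze-clamp between ten seconds and an hour, never shading the leaf, and keep unlabelled controls.

Measure all the isotopologues across the cycle and correct for natural abundance. For each compound, enrichment is E = Σ(i × mᵢ)/n, where n counts its carbons and mᵢ is the fraction with i labelled.

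Now comes the decisive comparison. Most intermediates should level off at three quarters labelled or more. If SBP joins them, use its total. If nothing labels well, check the gas supply and photosynthesis. But if S7P is heavily labelled while much of its own precursor remains untouched, you are counting something outside the cycle.

Take one minus the unlabelled fraction at the plateau as the active share. Check it against E relative to the well-labelled intermediates. Multiply SBP and S7P by their respective shares, divide, and present both ratios, since you have assumed one fully renewed pool and one inert one.

Finally, rerun your species comparison without SBP and believe what survives. Even then, to claim that SBPase controls flux, you must change its activity and measure assimilation.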